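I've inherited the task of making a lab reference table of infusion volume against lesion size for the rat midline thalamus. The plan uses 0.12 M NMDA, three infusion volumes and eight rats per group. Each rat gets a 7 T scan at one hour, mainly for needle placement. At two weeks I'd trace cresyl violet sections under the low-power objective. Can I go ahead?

A reference table needs absolute sizes, yet this one rests on a stain that isn't specific to the cells being lost. If other cells colour the damaged area, its boundary becomes indistinct, and repeating the measurement won't remove a consistent error.

Glia take up cresyl violet, and tracing at low power can give only about half the neuron-free volume, or less at longer survival. Colleagues using my table might then infuse too much and destroy neighbouring nuclei. Substituting the scans could mislead them the opposite way, as one-hour T2 brightness can be about five times the final lesion.

I'll revise it first. The table will use NeuN, with primary antibody at 1:2000 for 18 hours, traced on every fourth 40 µm section. Since labs disagree about these effects, I'll compare adjacent cresyl violet sections, including an undamaged structure to check shrinkage. I'll also add vehicle rats, whose scans should show almost no brightness. The early scan can then help to flag failed infusions, once I've checked a cutoff against histology for each infusion volume.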